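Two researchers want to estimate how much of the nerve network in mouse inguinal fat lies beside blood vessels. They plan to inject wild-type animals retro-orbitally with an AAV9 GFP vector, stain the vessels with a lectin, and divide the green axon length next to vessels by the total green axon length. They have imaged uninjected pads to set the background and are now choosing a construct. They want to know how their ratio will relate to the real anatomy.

For each axon class, visible length equals true length multiplied by the fraction labelled. The ratio therefore ignores any class whose fraction approaches zero. Systemic AAV9-hSyn1 can do this to TH-positive and CGRP-positive axons, although most local nerves make synapsin, and anti-GFP does not restore them. Background can be avoided during tracing, whereas unlabelled axons cannot be traced, so coverage comes first. Hence choose EF1α, which labels both classes with less background than CAG, and get specificity from counterstains or Cre. Because laboratories' results conflict, measure each fraction against TH and CGRP staining, beside vessels and elsewhere.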